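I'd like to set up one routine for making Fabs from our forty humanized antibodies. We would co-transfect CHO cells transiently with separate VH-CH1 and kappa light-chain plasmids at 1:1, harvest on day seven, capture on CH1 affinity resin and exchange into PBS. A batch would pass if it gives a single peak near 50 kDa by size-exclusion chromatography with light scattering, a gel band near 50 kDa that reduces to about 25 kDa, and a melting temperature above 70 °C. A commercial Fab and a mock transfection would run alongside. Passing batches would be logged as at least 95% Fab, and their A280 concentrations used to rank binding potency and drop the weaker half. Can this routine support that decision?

The ranking depends on A280 representing correctly paired Fab, so the main consideration is what else could survive purification and pass these tests. Aggregates and free chains should show up by size exclusion, and the mock transfection addresses host proteins that bind the resin. Light-chain dimers are commonly secreted and closely resemble Fab, but they lack CH1 and should flow through.

That leaves dimers of VH-CH1, which do carry the domain being captured. The routine implicitly relies on the cell retaining unpaired heavy chains, since CH1 normally stays bound to BiP until a light chain arrives. That checkpoint is not absolute, however, and escape can depend on the variable domain's folding and tendency to self-associate. It cannot be assumed for forty different humanized sequences, and a 1:1 plasmid ratio does not guarantee equal expression.

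Would the acceptance tests catch such a dimer? It would weigh about 50 kDa and, if disulfide-linked, reduce to about 25 kDa. It might melt below 70 °C, but it need not, and a mixture could still show a dominant Fab transition. Neither the commercial Fab nor the mock establishes which chains a test batch contains.

This risk bears directly on the decision. A heavy-chain dimer lacks the intended binding site, so a batch containing 50% dimer would be expected to look about twofold weaker than it is. Because contamination would vary with sequence, good antibodies could fall into the discarded half. Whether any batch is affected is unknown, but the routine could pass it unnoticed.

As written, the plan therefore supports neither the 95% label nor a confident cull. I recommend following CH1 capture with a kappa-specific affinity step for every batch, so that retained molecules must carry both chains, and then applying the existing tests and A280 ranking to that material.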